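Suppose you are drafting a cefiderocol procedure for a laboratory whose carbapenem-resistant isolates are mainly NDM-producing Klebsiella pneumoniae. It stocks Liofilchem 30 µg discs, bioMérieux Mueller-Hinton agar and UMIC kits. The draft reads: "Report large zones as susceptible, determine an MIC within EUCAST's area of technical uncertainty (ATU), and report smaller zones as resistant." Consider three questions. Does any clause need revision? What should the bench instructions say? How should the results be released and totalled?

**1. Does any clause need revision?** The final clause stands out, as it trusts small zones in NDM producers on this particular disc and agar combination. Around three quarters of those isolates will be susceptible by UMIC, so retesting the ATU alone leaves many conflicting results undetected. Replace it with: "Determine an MIC for every zone within or below the ATU."

**2. What should the bench instructions say?** Specify iron-depleted, cation-adjusted Mueller-Hinton broth or a validated commercial equivalent, an inoculum of 5 × 10⁵ CFU/mL, and E. coli ATCC 25922 as control. Require 18 ± 2 hours in air at 35 ± 1°C. The endpoint is the first well with only faint haze or a button smaller than 1 mm, unless the kit directs otherwise.

**3. How should results be released and totalled?** Clearly susceptible zones can go out immediately. All others wait for the MIC, with ≤2 mg/L susceptible and higher values resistant, subject to EUCAST's current table. For the annual rate, combine the susceptible isolates from both routes, divide by all those tested, and name the methods.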